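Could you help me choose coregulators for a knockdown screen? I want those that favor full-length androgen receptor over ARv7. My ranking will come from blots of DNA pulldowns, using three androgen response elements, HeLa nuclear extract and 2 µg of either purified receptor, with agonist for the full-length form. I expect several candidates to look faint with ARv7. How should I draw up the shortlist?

Settle the receptor inputs before ranking anything, or the screen could end up chasing a loading effect. ARv7 brings down less CARM1 and E6-AP at about four times its optimum, even when unbound protein is removed first. The agonist-bound full-length form tolerates about 2 µg, so your design could make shared partners look selective.

Run complete pulldowns with 0, 0.0625, 0.25 and 1 µg of ARv7, and 0, 0.5, 2 and 8 µg of full-length receptor. Blot for CARM1 and retained receptor. Extend either series if recovery is still improving at an end, and confirm any drop with a second preparation. Adopt each protein's peak or lowest plateau input. Unequal inputs are a practical default, although they have not been shown to give truer comparisons than matched ones.

Next, probe your candidates in three independent pulldowns, keeping DNA, extract and washes constant and both isoforms on one gel. Record absolute recovery, and also subtract the no-receptor signal and divide by receptor retained after washing. Shortlist consistent differences, and screen those that chromatin immunoprecipitation confirms in cells.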